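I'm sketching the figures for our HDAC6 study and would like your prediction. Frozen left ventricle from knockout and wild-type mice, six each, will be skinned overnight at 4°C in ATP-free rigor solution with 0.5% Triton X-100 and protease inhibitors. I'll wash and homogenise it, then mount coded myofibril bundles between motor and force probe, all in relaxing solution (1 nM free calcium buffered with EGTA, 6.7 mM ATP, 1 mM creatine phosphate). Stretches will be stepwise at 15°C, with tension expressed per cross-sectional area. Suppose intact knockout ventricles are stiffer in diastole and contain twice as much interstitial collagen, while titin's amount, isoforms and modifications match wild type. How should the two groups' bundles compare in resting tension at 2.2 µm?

Let's start with what carries the load at each scale. In the intact ventricle we have titin inside the cells and collagen around them. Triton removes membranes and leaves collagen, but homogenisation then breaks the cells apart. We mount a bundle a few micrometres wide from inside a cell roughly 20 µm wide, so its resting tension at 2.2 µm comes almost entirely from titin.

Could collagen come along anyway? To contribute, it would have to span the gap from motor to probe in parallel with the sarcomeres. Adhering scraps would carry essentially no load, and a fragment with a continuous matrix sheath would look very different from a myofibril bundle. Doubling the interstitial collagen therefore gives us little to carry over.

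Next we should ask whether the night without ATP leaves rigor bridges, or whether the modest creatine phosphate supply runs out. We are adding 6.7 mM ATP against roughly 0.1 to 0.2 mM myosin heads within the lattice, and millimolar ATP detaches rigor heads in well under a second. Resting turnover consumes at most roughly 10 µM ATP per second inside the bundle, while diffusion replenishes it in tens of milliseconds. Local ATP depletion and ADP accumulation are thus around a micromolar or less, even without regeneration. Calcium at 1 nM is about a thousandfold below half-activation, so active force should be negligible too.

We should therefore sketch overlapping passive tension curves, with essentially the same resting tension per cross-sectional area at 2.2 µm and a knockout to wild-type ratio near 1. That is fully compatible with stiffer knockout ventricles, because we have removed the collagen that differs and kept the titin that matches.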